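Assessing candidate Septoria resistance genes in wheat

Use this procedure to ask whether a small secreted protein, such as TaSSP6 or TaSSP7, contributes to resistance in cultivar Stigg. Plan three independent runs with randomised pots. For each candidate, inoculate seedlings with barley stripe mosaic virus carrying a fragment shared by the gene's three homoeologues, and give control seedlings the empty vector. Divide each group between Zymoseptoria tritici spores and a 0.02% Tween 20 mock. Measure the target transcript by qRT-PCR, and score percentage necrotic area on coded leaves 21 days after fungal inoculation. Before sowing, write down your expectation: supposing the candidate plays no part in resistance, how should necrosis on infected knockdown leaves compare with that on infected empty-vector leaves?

A seedling in this procedure is first wounded by inoculation, then supports a spreading virus and processes its RNA into small silencing guides. When the spores arrive, the leaf is already responding to viral infection. The fungus enters through stomata and grows quietly for roughly ten days or more, with Stigg's resistance delaying and limiting necrosis. Both groups share this history.

One possible difference is viral burden, since an insert can slow the virus and leave empty-vector plants with stronger symptoms. To alter the score, that difference would have to kill appreciable tissue or change fungal progress. The virus mainly causes chlorotic streaking, so the effect on necrosis is probably small, and the Tween mocks for each construct will reveal direct viral damage.

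Inside the knockdown cells, guides from the fragment could also recognise other transcripts. To change disease, they would need a near-perfect match over about 21 nucleotides, substantial silencing of that transcript, and a role for it in the response to Septoria. That combination is unlikely for a typical gene-specific fragment, and silencing all three homoeologues is intended. A sequence search can flag close relatives, while a second, non-overlapping fragment would confirm any positive result.

If the candidate plays no part in resistance, necrosis at 21 days should therefore be about the same on infected knockdown and infected empty-vector leaves, and probably low in both, despite reduced target transcript in the knockdown. Mock leaves should show little necrosis with either construct.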